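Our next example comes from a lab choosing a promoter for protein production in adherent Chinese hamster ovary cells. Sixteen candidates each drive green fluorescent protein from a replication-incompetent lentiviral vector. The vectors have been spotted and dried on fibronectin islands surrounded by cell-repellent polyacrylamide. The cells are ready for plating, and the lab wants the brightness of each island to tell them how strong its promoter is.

A weak promoter looks better than it is if its neighbour's vector strays in. Washing sounds protective, yet it may dislodge material that would otherwise have stayed in place. So pipette the cell suspension gently onto the dry print, give it half an hour undisturbed at room temperature, and incubate without replacing the medium. Rinse at neither stage.

Now, this advice rests on limited experience with HEK293 cells. For hamster cells, prepare a rinsed dish from the same printing too, and adopt washing only if a smaller fraction of cells glows on its vector-free islands.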